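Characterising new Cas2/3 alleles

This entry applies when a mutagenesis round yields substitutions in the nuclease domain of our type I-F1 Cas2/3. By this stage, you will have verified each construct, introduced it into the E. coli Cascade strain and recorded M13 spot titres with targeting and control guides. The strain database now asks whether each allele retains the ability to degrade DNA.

1. Include a targeting strain lacking Cas2/3. Cascade itself can prevent M13 plaques, so equal protection cannot establish an allele's activity.
2. Transform each strain separately with multicopy target and non-target plasmids, because efficient plasmid interference requires Cas2/3. The target needs a PAM and fully matching protospacer.
3. Plate with inducer and selection for every plasmid to maintain the system.
4. Calculate non-target over target colonies per microgram in at least three independent experiments to gauge scatter.
5. Record activity only for scores clearly above Cascade alone, which interferes partially. Include wild type to define full activity.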